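Can stubbornness be mistaken for curiosity? In learning tasks with two options, choosing the poorer one is often counted as exploring. Once the rewards reverse, however, the poorer option is the former favourite, and people with strong habits earn high exploration scores by repeating themselves.

Immunologists can be misled in a related way. A bacterial mutant may provoke as much inflammatory signal from macrophages as its parent does, probably because more bacteria are engulfed although each stimulates less. In both fields, a group gains points from a trait nobody intended to score.

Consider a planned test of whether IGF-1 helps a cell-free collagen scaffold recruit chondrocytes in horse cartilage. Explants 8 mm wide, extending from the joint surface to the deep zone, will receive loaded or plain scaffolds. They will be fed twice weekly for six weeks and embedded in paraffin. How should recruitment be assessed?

The factor reaches the source tissue throughout culture, so the groups may come to differ in how readily they give up cells, which would feed any count of arrivals. Scaffold cell number then stands where exploration or inflammatory signal stood, and surface breakdown where habit or uptake did. Bovine explants apparently release chondrocytes as their surface erodes. If horse tissue does likewise and IGF-1 preserves it, plain scaffolds could falsely seem the better recruiters.

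This is only a suspicion, especially as labs' findings disagree. Test it by recording erosion and scaffold cells in every vertical section. Use several horses, fix fresh explants for reference, and grade blind from 0 (smooth) to 3 (surface absent). Plot count against grade in the controls, then compare treatments at similar grades, reporting the unadjusted result as well.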